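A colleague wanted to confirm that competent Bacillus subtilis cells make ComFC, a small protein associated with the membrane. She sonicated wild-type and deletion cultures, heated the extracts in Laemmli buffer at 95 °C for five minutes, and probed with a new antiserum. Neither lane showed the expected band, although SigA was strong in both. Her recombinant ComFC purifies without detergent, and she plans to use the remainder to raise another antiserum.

Every sample on this blot was boiled. Heating in SDS can erase the signal of a membrane-associated protein, even a small, globular one that needs no detergent to purify. SigA offers no reassurance, because it may tolerate heat that ComFC does not.

Before replacing the antiserum, she should compare heated and unheated portions of the same extracts. She should sonicate both strains on ice with protease inhibitors, add reducing Laemmli buffer, and divide each sample. One half stays at room temperature for 10–15 minutes, while the other spends five minutes at 95 °C. Equal amounts then go promptly onto one gel, beside recombinant protein treated both ways.

A band found only in unheated wild type, and absent from the deletion strain, would make her first result a false negative. The evidence for such loss in this kind of protein is thin, so her own comparison should decide the treatment. If both remain blank, she should probe an unboiled membrane fraction and spike recombinant protein into unboiled extract to find her detection limit.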